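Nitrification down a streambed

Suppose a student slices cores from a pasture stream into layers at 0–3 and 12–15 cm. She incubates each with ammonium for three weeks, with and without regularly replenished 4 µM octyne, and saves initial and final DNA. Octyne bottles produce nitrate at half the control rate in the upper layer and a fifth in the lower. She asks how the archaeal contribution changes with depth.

Her gradient could arise with almost no archaeal activity. Sediment bacteria can retain roughly a tenth to over half of their activity under octyne, so uneven inhibition can imitate ecological zonation. Evidence for this is limited and indirect, and each layer needs its own check.

She should quantify bacterial and archaeal amoA in the saved DNA. Bacterial multiplication under octyne signals escape. Where it occurs, she should model both populations' growth and nitrate production across treatments, fitting the remaining bacterial activity layer by layer. Only the resulting uninhibited shares should be plotted against depth.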